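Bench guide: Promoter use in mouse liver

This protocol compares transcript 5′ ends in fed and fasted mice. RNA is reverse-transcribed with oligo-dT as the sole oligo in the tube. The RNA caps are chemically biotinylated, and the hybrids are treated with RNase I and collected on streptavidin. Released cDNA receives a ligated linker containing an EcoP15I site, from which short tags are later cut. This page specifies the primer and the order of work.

Primer-derived byproducts are a concern when cDNA is made with a template-switching oligo, possibly because the enzyme switches onto it after copying the primer. In that setting, 5′ biotin-TEG on the primer can help, although the evidence is slight. This reaction has no switching oligo, so the standard primer is correct.

1. Prime with unmodified oligo-dT. Capture is what selects true 5′ ends here, and a biotinylated primer would bring down incomplete cDNAs too.
2. Oxidize and biotinylate the RNA, then digest with RNase I. This severs the cap from hybrids whose cDNA stopped short.
3. Bind to streptavidin and wash, retaining cDNAs that reached the cap.
4. Release the cDNA with alkali, ligate the linker and make the second strand, since EcoP15I needs duplex DNA.
5. Cut the tags, add the second adaptor and amplify sparingly to limit bias. Purify by size to remove linker dimers.
6. Sequence and report tags per million mapped tags for each promoter. No length correction is needed, because each transcript contributes one end.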